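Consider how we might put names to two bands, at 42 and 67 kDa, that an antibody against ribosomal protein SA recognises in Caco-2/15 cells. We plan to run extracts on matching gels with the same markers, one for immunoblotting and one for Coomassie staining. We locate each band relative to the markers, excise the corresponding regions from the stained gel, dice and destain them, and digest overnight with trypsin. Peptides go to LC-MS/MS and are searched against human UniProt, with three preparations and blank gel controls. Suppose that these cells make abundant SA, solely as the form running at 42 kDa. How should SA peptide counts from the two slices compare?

We should find many SA peptides in the 42 kDa slice and few or none in the 67 kDa slice, in all three preparations. An abundant protein yields plenty of tryptic peptides from the region where it runs, and these cells have no larger form to contribute any.

Because we locate the bands on one gel and cut from another, we might wonder whether we could miss the target. For that, our error would have to exceed the margin that a slice allows. Matching gels with the same markers should let us place a band to within roughly a millimetre or two, which an ordinary slice a few millimetres high accommodates. Even a slightly off-centre cut would collect ample material from so abundant a protein. The 42 and 67 kDa positions are typically a centimetre or so apart, so we would not mistake one for the other.

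Both slices will also contain many other proteins of similar size, but the search assigns peptides by sequence, so we can count those from SA separately. A stray SA peptide at 67 kDa could come from slight streaking or carryover, and would be dwarfed by the counts at 42 kDa. The blank gel pieces should give essentially none. We would therefore identify SA in the lower band and attribute the upper one to the antibody recognising a different protein.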